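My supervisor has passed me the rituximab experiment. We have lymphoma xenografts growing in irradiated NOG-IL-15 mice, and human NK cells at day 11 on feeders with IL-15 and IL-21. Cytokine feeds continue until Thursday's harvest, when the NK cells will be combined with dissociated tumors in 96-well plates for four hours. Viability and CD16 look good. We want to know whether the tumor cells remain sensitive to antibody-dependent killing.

Do these cultures need their last two to four days without cytokines? That precaution matters when expanded NK cells are injected into irradiated IL-15 transgenic mice, where their activation can bring on rapid weight loss. Our mice only supply the targets, and the NK cells stay in plates, so no animal is exposed.

I will keep the feeds as scheduled, wash on Thursday and run several effector-to-target ratios with rituximab or an isotype control. Target-only and antibody-only wells will give background death, and the extra killing with rituximab will answer our question.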